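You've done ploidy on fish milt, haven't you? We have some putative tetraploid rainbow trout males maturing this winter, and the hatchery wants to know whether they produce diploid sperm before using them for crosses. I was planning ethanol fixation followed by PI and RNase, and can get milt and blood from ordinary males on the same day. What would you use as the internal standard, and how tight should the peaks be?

I haven't done bench work myself, but I'd use milt from an ordinary male as the internal standard. Its haploid peak sits well clear of diploid sperm, and its chromatin is packed the same way. Ordinary trout blood is a useful 2C reference in a separate tube, but would land on or near the peak you're looking for. Sperm also tend to understain, so don't expect an exact 2:1 ratio of blood to milt.

Aim for CVs of 3% or so, and accept up to about 5% for fixed sperm. Slightly broader or skewed peaks can still resolve a twofold difference. Diploid sperm should read roughly 1.9 to 2.1 times the haploid standard.

Collect milt free of urine, water and blood, dilute it in cold PBS, and add it dropwise to cold ethanol while mixing, to 70% final. Fix overnight, wash twice, and stain about a million cells per mL with 50 µg/mL PI, 100 µg/mL RNase A and 0.1% Triton X-100 for 30 to 60 minutes in the dark. Filter through 40 µm mesh and collect at least 10,000 singlets at low flow on a linear scale. If the peaks are broad, stain longer, or try fresh milt in detergent with DAPI, which is less sensitive to chromatin packing.

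The main trap is that two haploid sperm stuck together look like one diploid. Gate on PI width against area, check for clumps under the microscope, and use ordinary milt alone to establish the doublet background. Run each candidate both alone and mixed 1:1 with the standard before fixation, since the spike would hide any haploid sperm of his own.

Take blood from the candidates too, if you can. A true tetraploid's red cells should read twice those of ordinary males. I'd clear males with a single diploid sperm peak, and retest any with haploid or intermediate peaks. Suggest a small trial cross as well, because the larger heads of diploid sperm can reduce fertilisation.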